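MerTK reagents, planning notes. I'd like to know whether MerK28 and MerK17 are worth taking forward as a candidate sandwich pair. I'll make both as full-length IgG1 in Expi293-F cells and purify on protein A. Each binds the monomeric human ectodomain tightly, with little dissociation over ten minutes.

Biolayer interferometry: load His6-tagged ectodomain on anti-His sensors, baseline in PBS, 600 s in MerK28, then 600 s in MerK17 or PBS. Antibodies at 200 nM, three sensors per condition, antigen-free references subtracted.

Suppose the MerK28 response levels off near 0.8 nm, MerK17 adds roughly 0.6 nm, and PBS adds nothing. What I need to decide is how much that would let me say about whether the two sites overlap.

The obvious reading is that both antibodies bind one ectodomain simultaneously, at separate sites. MerK17 could also add signal by filling sites that MerK28 had left empty or vacated. However, MerK28 has plateaued at 200 nM and barely dissociates over ten minutes, so few such sites should exist, far too few to give three quarters of the first response. Exchanging one IgG for another would add almost no signal. Monomeric antigen offers no second copy of the epitope, and reference subtraction accounts for binding to the sensor. The result would therefore support non-overlapping epitopes, although it gives no distance between them. I would take MerK28 and MerK17 forward as a sandwich pair.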